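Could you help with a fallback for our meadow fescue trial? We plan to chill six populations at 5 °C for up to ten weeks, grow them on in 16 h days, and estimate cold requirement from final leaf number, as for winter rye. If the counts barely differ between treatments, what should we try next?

I would first question the yardstick, which was calibrated on another plant. An indirect measure can lose its connection to the outcome in a new species, and then a stronger treatment or more replicates won't rescue it.

Timothy's leaf number often hardly moves even when cold determines whether it heads, possibly because growth stalls or shifts to side tillers. That is only grounds for suspicion in fescue, but you could be labelling responsive populations as indifferent.

Treat flat counts as undetermined, and keep the plants for about 100 days in warmth. Record heading dates and the proportion heading, and separate generative tillers from vegetative and merely elongating ones. If chilling improves heading while counts stay level, abandon the counts. If nothing heads, try longer chilling and longer days. State the photoperiod with any classification, because northern timothy can need cold at 16 h and dispense with it at 20 h.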